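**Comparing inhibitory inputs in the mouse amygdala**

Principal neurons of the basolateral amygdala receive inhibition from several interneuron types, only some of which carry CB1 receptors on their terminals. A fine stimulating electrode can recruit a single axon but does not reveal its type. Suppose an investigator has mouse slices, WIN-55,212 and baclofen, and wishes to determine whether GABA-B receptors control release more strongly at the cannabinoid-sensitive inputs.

The decisive choice is the length of the WIN exposure. Applied to steady state, this lipophilic agonist persists and confounds the next measurement, while an antagonist merely substitutes one bound ligand for another. Classification, however, requires only a detectable decrease. A short exposure in a fast stream can be reversible, probably because little drug builds up in the slice.

The evidence is sparse and comes from young rat hippocampus. Run steps 1-3 as a pilot in the amygdala, and repeat that pilot for slower flow, cooler or thicker slices, interface chambers, or longer or repeated exposures.

1. Superfuse submerged 300 µm slices at 10-12 ml/min and about 32 °C, blocking ionotropic glutamate receptors. Deliver just-suprathreshold stimuli every 10 seconds for a 5-minute baseline.
2. Admit 1 µM WIN for 2 minutes only. Average the sweeps spanning the dip, including failures, and compare them with baseline windows of the same duration. Expect sensitive inputs to lose about two-fifths, with considerable scatter.
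3. Return to WIN-free solution, without antagonist, for about 5 minutes. Proceed when the mean remains within its baseline range. Failing that, prolong the wash or abandon the recording.
4. Add 10 µM baclofen for 5 minutes and measure in minutes 3-5. With a potassium-based pipette solution at −65 mV, an outward current confirms delivery.
5. Exchange baclofen for 5 µM CGP55845. A restored IPSC makes rundown unlikely.
6. Finish WIN-insensitive recordings with the M2 agonist arecaidine but-2-ynyl ester tosylate at 10 µM. It roughly halves putative parvalbumin inputs in hippocampus, but this marker needs validation elsewhere.

If pilot responses do not recover, place WIN last or classify by depolarization-induced suppression of inhibition. Even full recovery does not show that every receptor is vacant, so include baclofen-first controls where receptor interactions matter. The pulse probably understates maximal CB1 inhibition and should serve only to sort inputs.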